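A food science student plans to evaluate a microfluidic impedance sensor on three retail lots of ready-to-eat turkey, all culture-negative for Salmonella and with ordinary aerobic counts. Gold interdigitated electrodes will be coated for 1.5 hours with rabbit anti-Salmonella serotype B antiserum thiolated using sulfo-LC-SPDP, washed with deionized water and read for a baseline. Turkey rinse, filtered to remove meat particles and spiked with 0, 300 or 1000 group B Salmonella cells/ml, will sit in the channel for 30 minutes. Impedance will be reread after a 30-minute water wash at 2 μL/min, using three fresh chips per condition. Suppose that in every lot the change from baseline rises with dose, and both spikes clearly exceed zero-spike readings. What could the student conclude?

The student could conclude that the sensor distinguishes turkey rinse spiked with this group B Salmonella at 300 or 1000 cells/ml from unspiked rinse, with a response that rises with dose and repeats across three retail lots.

The natural question is whether something else in the rinse produced the signal. Salts, proteins and harmless bacteria can all alter impedance, and whole antiserum contains many antibodies besides the ones wanted. To explain this result, however, that interference would have to increase with the Salmonella dose. Within each lot, the zero-spike chips receive the same turkey components and resident bacteria as the spiked chips, along with the same coating and washes. Any fouling or background binding is therefore already included in the readings that the spikes clearly exceed. Both the baseline and the final reading also follow a water wash, which limits the contribution of dissolved salts.

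The rest of the design supports this interpretation. The lots are culture-negative, so the unspiked rinses are reasonable blanks. Fresh chips prevent carryover from creating a false dose trend, and each reading is compared with that chip's own baseline. With nine chips per level across three lots, an unusual electrode or turkey sample is not a credible explanation for the pattern.

The result should be reported as detection at a nominal 300 cells/ml of filtered rinse, the lowest level tested, against the ordinary background of this product. That figure is neither a formal detection limit nor a count per gram of meat, because the bacteria were added after rinsing and filtering. The claim covers the strain tested and does not specify whether intact cells or their shed antigen generate the signal. Within that scope, it is a successful proof of concept in a real food matrix.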